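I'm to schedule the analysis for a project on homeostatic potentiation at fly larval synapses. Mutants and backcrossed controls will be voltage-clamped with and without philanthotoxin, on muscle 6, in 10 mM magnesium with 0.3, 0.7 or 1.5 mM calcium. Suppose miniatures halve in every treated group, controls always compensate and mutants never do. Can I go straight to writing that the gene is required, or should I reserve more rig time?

Genetic background is the familiar worry, but the backcrossing addresses that. What catches my eye is a claim of inability drawn from a shared protocol. Such claims go wrong when the chosen conditions miss the range in which one candidate normally works.

At this synapse, some mutants lose all potentiation at 0.3–0.5 mM calcium but regain it at physiological levels, so the gene's importance gets overstated. For that to fool me, the failure would have to be confined to low calcium. Our groups extend to the physiological 1.5 mM, under clamp and at constant magnesium, and in the supposed outcome the mutants fail there too. The ordinary reading holds.

I'll schedule the writing without extra recordings. I'll calculate quantal content as mean evoked over mean miniature amplitude, and compare treated with untreated muscles within each genotype and concentration. Then I'll report that the gene is required for potentiation from 0.3 to 1.5 mM, without assigning the failure to induction or expression.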